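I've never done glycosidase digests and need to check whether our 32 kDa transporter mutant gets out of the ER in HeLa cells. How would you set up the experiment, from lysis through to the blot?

Compare untreated, Endo H and PNGase F digests of the mutant alongside wild type, provided your transporter is N-glycosylated. Glycans generally become Endo H resistant in the medial Golgi, while PNGase F removes both immature and mature forms.

1. Lyse a six-well dish 24 to 48 hours after transfection, using 150 µl RIPA with protease inhibitors per well. Leave on ice for 30 minutes, then clear at 16,000 g for 10 minutes.
2. Heat 60 µg protein in the kit's denaturing buffer at 37 to 50°C for 20 minutes. Avoid boiling, which aggregates transporters.
3. Split into three 20 µl reactions with the appropriate buffers. Include 1% NP-40 for PNGase F, since SDS inhibits it.
4. Add 1 µl enzyme, or water for the control, and incubate at 37°C for two hours.
5. Add sample buffer, warm gently, run adjacent lanes on a 12% gel and blot as usual.

Expect a drop of 2 to 3 kDa per glycan. Endo H leaves one GlcNAc per site, so even fully sensitive protein may run slightly above the PNGase F product. A band that resists Endo H but shifts with PNGase F has reached the Golgi. Complete Endo H sensitivity suggests ER retention, provided wild type gains resistance.

If neither enzyme shifts it, check digestion by reprobing for a glycoprotein such as LAMP1. If wild type is unglycosylated or stays sensitive, use surface biotinylation or immunofluorescence with an ER marker.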